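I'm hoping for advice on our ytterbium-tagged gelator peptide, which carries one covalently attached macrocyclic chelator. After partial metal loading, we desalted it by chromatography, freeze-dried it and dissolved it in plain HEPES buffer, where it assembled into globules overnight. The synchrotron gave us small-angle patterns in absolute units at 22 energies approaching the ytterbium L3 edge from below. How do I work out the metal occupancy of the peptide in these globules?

Treat each globule as one uniform mixture of complex and water. Had assembly happened in surplus YbCl₃, trapped salt could masquerade as bound metal, and you would have to model it as its own component. Your material was desalted before it assembled, so the only ytterbium present arrived in a chelator.

1. Subtract the buffer and regress intensity at each q on 1, 2f′ and f′² + f″², where f′ and f″ are ytterbium's energy-dependent scattering corrections. The coefficients are I_S, I_C and I_R, which should satisfy I_R ≥ I_C²/I_S.
2. For n complexes per Å³, each with Z electrons and an average of x ions, set n_Yb = xn and Δρ = nZ − 0.334φ. Here φ is their volume fraction.
3. Match the three curves jointly to Δρ²P, Δρ·n_Yb·P and n_Yb²P, with P describing spheres of lognormal radii on the absolute scale.
4. Quote x as the occupancy, showing how it shifts across reasonable peptide densities.

Expect a value between zero and one. ICP-OES for ytterbium, paired with ultraviolet absorbance for peptide, provides an independent check.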